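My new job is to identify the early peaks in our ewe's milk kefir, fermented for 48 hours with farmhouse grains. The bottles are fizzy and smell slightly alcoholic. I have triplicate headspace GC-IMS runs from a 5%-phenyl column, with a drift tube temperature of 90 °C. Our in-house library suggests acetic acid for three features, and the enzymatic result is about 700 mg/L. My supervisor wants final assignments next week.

The assay tells me the acid is in the bottle, but even that much may give no IMS signal. With yeast at work, ethyl acetate could supply two features and diacetyl the third. This doesn't happen on every instrument, and the evidence is limited, so I need to see what ours does.

I'll inject each of the three alone, plus ethanol, whose tail can last 100 seconds or more. My most informative sample will be a similar ferment with little yeast and at least as much acid. Failing that, I'll spike our kefir at matched pH. If the features don't appear or grow, I'll take the acid value from the assay and tentatively reassign only those that match an aroma standard. For a GC-MS cross-check, I must keep m/z 43 and 45 in the scan.

If diacetyl overlaps, I'll measure 50 ppm acid with 0.1 ppm diacetyl from 60 to 140 °C, provided the drift tube permits. I want the coolest clean separation, perhaps 120 °C, because noise rises with heat. Then I'll repeat the standards and an ethanol-rich kefir, checking ethyl acetate separately. A polar column is my fallback.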